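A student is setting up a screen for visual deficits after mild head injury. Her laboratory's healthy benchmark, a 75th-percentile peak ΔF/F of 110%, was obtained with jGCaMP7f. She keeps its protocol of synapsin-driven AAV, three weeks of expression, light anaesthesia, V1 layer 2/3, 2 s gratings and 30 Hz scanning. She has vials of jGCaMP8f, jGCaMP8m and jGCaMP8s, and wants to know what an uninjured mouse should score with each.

These scores arise when a grating drives a spike train, the indicator turns it into fluorescence, and the microscope samples each cell every 33 ms.

**Question 1. Can she scale the benchmark by single-spike sensitivity?**

No. That predicts an increase for all three sensors. A quickly fading signal can peak between frames and probably accumulates less across spikes. She needs ratios measured with her stimulus and frame rate.

**Question 2. What should she expect?**

With the analysis unchanged, she multiplies 110% by about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. This gives roughly 45%, 95% and 210%. Even a cautiously lowered norm of 80% would make healthy jGCaMP8f mice appear injured.

**Question 3. Can those predictions define a deficit?**

They cannot, because they are approximate centres based on sparse evidence. She should check them and derive limits from individual uninjured mice carrying her chosen sensor. She should also select responsive cells by ANOVA at P < 0.01 instead of an inherited amplitude floor, and remeasure the ratios if she moves to awake imaging.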